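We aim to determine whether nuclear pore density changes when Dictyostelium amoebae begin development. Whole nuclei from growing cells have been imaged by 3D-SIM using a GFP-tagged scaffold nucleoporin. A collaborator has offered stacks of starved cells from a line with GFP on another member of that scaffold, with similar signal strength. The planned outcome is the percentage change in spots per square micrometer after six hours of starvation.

Use one tagged line for both growth and starvation, imaged together in every independent experiment. Divide each density by that experiment's mean for stage-matched growing cells, and report the ratios across replicates.

Combining the existing sets could mistake a marker offset for development. In fission yeast, counts depend on the tagged nucleoporin, and matching brightness or subcomplex does not ensure agreement. Evidence beyond that species is thin, so before adopting the collaborator's line, measure its own growing-cell baseline repeatedly beside ours. Compare the lines through their starvation ratios.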